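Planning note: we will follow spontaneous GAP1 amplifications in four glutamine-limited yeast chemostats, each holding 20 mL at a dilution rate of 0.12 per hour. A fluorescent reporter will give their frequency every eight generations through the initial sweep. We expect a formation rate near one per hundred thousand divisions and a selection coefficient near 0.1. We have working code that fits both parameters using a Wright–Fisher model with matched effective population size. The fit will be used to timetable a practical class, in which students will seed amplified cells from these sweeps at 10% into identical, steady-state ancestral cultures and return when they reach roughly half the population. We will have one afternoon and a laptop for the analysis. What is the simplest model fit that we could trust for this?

What does the timetable depend on? I need the time for the odds of carrying an amplification to rise from 1:9 to 1:1. With selection near 0.1, that takes ln(9)/0.1, or about 22 generations. A doubling takes 0.693/0.12 = 5.8 hours, giving 22 × 5.8, or about 128 hours.

Could chance amplification events make the fit unreliable? Assuming ten million cells per mL, each vessel holds 20 × 10⁷ = 2 × 10⁸ cells and produces roughly 2 × 10⁸ × 10⁻⁵ = 2,000 amplifications per generation. Even tenfold fewer would give a nearly deterministic sweep.

Could I confuse formation with selection? Formation mainly sets when the sweep appears, while selection sets its steepness. The rise from 10% to 50% spans 22/8, or nearly three, sampling intervals in each of four vessels, so the slope is measured directly. At 10%, selection adds about 0.1 × 0.1 × 0.9 = 0.009 per generation, while formation adds only 10⁻⁵ × 0.9 = 0.000009. Even a badly estimated formation rate would leave the timetable intact.

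Do I need explicit glutamine dynamics? Amplified cells may change the residual glutamine as they spread, but the class will cross the same frequencies under the same conditions, using cells from these sweeps. The fitted coefficient already absorbs that effect. Other adaptive mutants could flatten the original curves, but mostly later, and a nutrient model would not correct for them anyway.

What would I use, then? I would fit the initial sweeps with the existing Wright–Fisher code, converting generations back to hours with the same definition used for the input. I am confident that this is adequate, and I expect a return a little over five days after seeding, with the fitted coefficient fixing the date and the spread among vessels indicating the leeway.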